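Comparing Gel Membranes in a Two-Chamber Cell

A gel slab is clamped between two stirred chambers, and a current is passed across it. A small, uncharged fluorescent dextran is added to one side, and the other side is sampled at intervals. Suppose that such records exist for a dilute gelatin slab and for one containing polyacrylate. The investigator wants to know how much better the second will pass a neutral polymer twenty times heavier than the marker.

The marker's ratio cannot settle this, because each slab responds to molecular size in its own way. Even 2% gelatin may halve a larger molecule's mobility, whereas polyacrylate can turn that loss into a gain, roughly tripling the gap. Repeat the runs in both slabs with three dextran sizes, one matching the polymer. Subtract current-free flux, normalize by field and donor concentration, and compare the slabs size by size. Use the matching size for the prediction. Support for the reversal is limited and inconsistent, so check both trends in your own cell.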